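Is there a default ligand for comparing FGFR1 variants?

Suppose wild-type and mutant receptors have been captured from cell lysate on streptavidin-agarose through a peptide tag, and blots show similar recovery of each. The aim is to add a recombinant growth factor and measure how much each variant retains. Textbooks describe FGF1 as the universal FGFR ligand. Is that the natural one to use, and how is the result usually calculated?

Best answer: On this support, the default should be FGF2. Neither broad receptor recognition nor lower basicity stops FGF1 from binding strongly to streptavidin-agarose. Whatever the resin holds comes off during boiling along with the specifically bound ligand, inflating apparent binding and shrinking the relative differences between variants.

A workable condition is 5 µg FGF2 per sample for one hour at 4°C, followed by washes in buffer containing 0.3% Nonidet P-40 and then in PBS. Always include ligand with a matched volume of empty beads. Blot the eluates and calculate (ligand on receptor beads − ligand on empty beads) / captured receptor. Trust that number only when the empty-bead signal is a small part of the wild-type signal. Claims of equal affinity also require a downward titration, because this much ligand may be saturating.

Sometimes FGF1 is necessary, as with IIIb isoforms, which bind FGF2 less well. Its background has received little study and may vary with support, blocking and dose, so screen those with ligand alone before introducing any receptor.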